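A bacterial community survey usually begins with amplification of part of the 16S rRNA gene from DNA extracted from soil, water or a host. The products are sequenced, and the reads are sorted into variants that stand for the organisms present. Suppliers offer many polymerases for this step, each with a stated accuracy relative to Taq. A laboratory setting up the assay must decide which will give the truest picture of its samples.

Compare candidates by the chimeras they produce. These hybrids form when incomplete copies prime on related genes, and an enzyme with better base fidelity may make several times more of them. Denoising repairs most miscopied bases, whereas chimera detection leaves many hybrids behind. Rankings may vary with the protocol, so sequence a mock community amplified with each enzyme under your own conditions. Score a read as chimeric when some two-parent combination of the known sequences fits it at least three bases better than any single one. Among enzymes with adequate yield and denoised accuracy, prefer the lowest chimeric fraction.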